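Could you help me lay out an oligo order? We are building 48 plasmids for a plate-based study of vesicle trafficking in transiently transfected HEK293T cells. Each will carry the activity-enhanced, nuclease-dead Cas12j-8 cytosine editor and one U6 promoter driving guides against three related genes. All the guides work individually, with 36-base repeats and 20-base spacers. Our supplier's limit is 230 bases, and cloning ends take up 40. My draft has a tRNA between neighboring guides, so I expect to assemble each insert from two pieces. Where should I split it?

You probably won't need to split it. Remove the tRNAs and order repeat, spacer 1, repeat, spacer 2, repeat, spacer 3, terminator. Allowing seven bases for initiation and termination, that is 3 × (36 + 20) + 7 = 175 bases, or 215 with your ends. Two tRNAs would bring it to about 355.

They seem necessary because purified Cas12j processes arrays with the RuvC site that your editor lacks in active form. In HEK293T cells, however, the enhanced dead editor works about as well from a plain three-spacer array as from individual guides, and a 3′ HDV ribozyme appears dispensable too. How the guides become functional is unknown.

The evidence covers few spacer sets, so pilot several plasmids before ordering all 48. Compare each with its single guides and their three-plasmid mixture, holding editor and total guide DNA constant. Proceed if the array matches the mixture within replicate variation. Where only the array lags, try reordering spacers or adding a terminal repeat or 3′ ribozyme, then internal tRNAs. None of these is a proven fix.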